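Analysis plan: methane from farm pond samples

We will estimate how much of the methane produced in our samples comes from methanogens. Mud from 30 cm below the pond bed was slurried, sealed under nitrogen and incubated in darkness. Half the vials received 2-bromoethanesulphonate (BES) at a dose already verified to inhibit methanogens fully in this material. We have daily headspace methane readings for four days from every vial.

We will subtract the mean BES slope from the mean control slope and report the difference, with its confidence interval, as methanogenic production. This calculation can mislead in oxygenated, illuminated water, where BES can itself stimulate methane production, possibly by photosynthetic bacteria, and so hide inhibition. Attribution there needs independent evidence, such as mcrA transcripts. Our vials hold buried mud without oxygen or light, so that concern does not apply. Because the dose gives full inhibition, the ordinary subtraction answers our question.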